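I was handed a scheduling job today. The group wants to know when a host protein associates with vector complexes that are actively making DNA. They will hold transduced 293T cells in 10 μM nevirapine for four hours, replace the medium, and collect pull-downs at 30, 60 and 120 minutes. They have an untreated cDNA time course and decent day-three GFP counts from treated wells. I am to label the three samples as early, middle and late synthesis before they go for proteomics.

I should hold off on those labels until we have measured cDNA after drug removal. My working prediction is little or no rise across that whole window, especially for late products. All three pull-downs could contain mostly stalled or decaying complexes. The GFP counts don't reassure me, since a restart many hours late could still give green cells.

Could I just correct for decay? At 0.3 per hour, survival is exp(−0.3 × 4), or about 30%. But that still has the survivors restarting instantly, which tends to overstate recovery. The evidence is slim and the mechanism unknown, so I need our own curve.

I'll request pulsed, drug-free and continuously blocked wells with matched handling. We'll assay early and late products at the exchange, hourly and the next day, all scaled to one drug-free reference. I'll check whether the pulsed wells separate from the blocked ones and approach the initial drug-free slope. If they don't, we'll vary dose, duration and rinsing. If nothing produces a prompt restart, this design cannot assign binding to a synthesis stage.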